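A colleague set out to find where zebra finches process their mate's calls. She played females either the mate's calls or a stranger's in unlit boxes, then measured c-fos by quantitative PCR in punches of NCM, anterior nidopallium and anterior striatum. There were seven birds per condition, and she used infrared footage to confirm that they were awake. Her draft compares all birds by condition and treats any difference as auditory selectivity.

The comparison cannot yet support that reading. Although both groups heard calls, one stimulus may provoke more hopping, and darkness does not prevent it. Movement induces activity genes in anterior nidopallium and striatum, and PCR cannot tell what prompted a transcript.

The footage should determine which samples are compared. A scorer unaware of condition and PCR values should tally hops, steps and wing movements through playback and the previous hour. Lacking a validated threshold, that scorer should derive one from resting birds filmed in silence. She should then compare only awake, quiet females below it, analyze movers separately, and report losses by condition, since selection may remove the keenest responders.

She will probably need more birds. If half qualify, seven usable females require about fourteen per condition. That rate is poorly established, so her own footage should supply it.

As a supporting check, she can fit log(expression) = a + b × log(1 + movements) + c × stimulus. If the conditions do not overlap in movement, however, this cannot separate the effects.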